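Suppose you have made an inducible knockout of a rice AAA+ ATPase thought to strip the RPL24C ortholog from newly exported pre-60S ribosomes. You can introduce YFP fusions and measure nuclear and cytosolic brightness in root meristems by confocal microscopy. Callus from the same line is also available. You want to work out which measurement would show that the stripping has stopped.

Begin with what a pixel records. After background subtraction, cytosolic intensity is

C = k(F + B),

where F and B are the concentrations of free and particle-bound reporter, and k depends on the imaging settings. With those settings fixed, a knockout produces

ΔC = k(ΔF + ΔB).

Blocked release raises B, but C rises only if that gain exceeds any loss of F. When the cytosol starts bright, there may be plenty of F to lose. Arabidopsis RPL24C-YFP starts about as bright there as in the nucleolus, and it dims during a block even though RPL24C builds up on particles. The reason for the dimming is unknown, but it means that the rise familiar from yeast and human cells cannot be assumed in rice.

Now let C start near zero. F is then also near zero and has little room to fall, so a substantial gain in B must show. The best reporter is thus a normally nuclear factor whose departure requires the blocked step. This gives the procedure.

1. Tag the rice NOG1 ortholog at its N terminus, following YFP-NOG1-1, the first choice in Arabidopsis. Its place after RPL24C in the release order is inferred from yeast.
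2. Examine uninduced roots, and reject any fusion whose cytosol rivals its nucleolus.
3. Check shuttling with 10 µg/mL leptomycin B, which should hold the fusion in the nucleus.
4. Image induced and control meristems identically at about three days, and score the gain in mean C. Plant evidence is limited, so let the spread among your control roots set the threshold.
5. Treat (cytosol − background)/(nucleus − background) as supplementary, since a shrinking denominator also raises it.
6. Test the bound pool directly, because other defects could displace NOG1. Harvest callus around day six, isolate cytosolic 60S fractions on sucrose gradients, and normalize mass spectrometry intensities to total signal. The RPL24C, NOG1 and BUD20 orthologs should all be enriched.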